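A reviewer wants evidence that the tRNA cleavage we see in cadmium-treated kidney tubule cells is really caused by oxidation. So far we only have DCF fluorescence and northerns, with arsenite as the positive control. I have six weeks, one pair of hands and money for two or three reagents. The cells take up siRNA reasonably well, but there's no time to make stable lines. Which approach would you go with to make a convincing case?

I'd test whether strengthening and weakening antioxidant defences move cleavage in opposite directions. Buy PEG-catalase, Tempol and an NRF2 siRNA pool. Avoid relying on N-acetylcysteine, because it binds cadmium, so a rescue could simply mean less exposure.

Spend the first two weeks piloting the rescues, starting with PEG-catalase at 250 to 500 U/mL for several hours before cadmium, and Tempol at 0.5 to 1 mM for one hour. Include each alone, plus heat-inactivated catalase. Use peroxide to show that the catalase works, reading it by DCF, since peroxide alone may give few halves. Arsenite also binds thiols directly and can cause cleavage despite antioxidant treatment, so borrow some menadione as your control for oxidative cleavage, titrating from the U2OS dose of 100 µM for two hours. These responses vary between labs, so check that it gives halves in your cells and that your antioxidants suppress them.

In weeks three to five, run three independent replicates and add the knockdown, treating with a submaximal cadmium dose 48 hours after transfection. Include a non-targeting control and confirm that NRF2 or NQO1 falls. Quantify halves relative to full-length tRNA and measure viability, because dying cells also fragment RNA. That leaves a week for repeats.

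Two unrelated rescues plus sensitisation would make a convincing case. If the reviewer specifically distrusts DCF, replace Tempol with a PRDX3 antibody and show dimerisation on non-reducing gels, blocking thiols with NEM before lysis. If neither antioxidant reduces cleavage despite suppressing oxidation, describe it as cadmium-induced and drop the causal claim.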